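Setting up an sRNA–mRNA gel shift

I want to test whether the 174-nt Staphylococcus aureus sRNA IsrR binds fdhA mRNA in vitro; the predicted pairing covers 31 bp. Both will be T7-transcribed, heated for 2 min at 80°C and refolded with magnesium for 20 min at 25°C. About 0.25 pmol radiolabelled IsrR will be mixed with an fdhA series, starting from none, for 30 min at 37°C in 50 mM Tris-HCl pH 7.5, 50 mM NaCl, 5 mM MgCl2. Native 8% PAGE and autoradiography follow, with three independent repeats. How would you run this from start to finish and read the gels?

If three clean, reproducible gels gave a wrong answer, the likeliest blind spot would be the identity of the shifted band, since the lane without fdhA cannot distinguish predicted pairing from incidental sticking. However, 0.25 pmol in 10 µl is only 25 nM, and separately folded RNAs at 37°C in modest salt and 5 mM magnesium seldom form abundant, discrete, gel-stable complexes without substantial complementarity. Pairing over 31 bp, even with interruptions, is a much likelier cause, and competitor lanes can confirm it.

A false negative could arise if the complex dissociated during electrophoresis while free probe looked normal. This is unlikely for such extensive pairing in a cold gel containing magnesium.

In practice, transcribe IsrR and a 5′ fdhA fragment of roughly 200–300 nt covering the ribosome-binding site and the whole predicted pairing region, since full-length mRNA would barely enter an 8% gel. Treat with DNase, gel-purify and quantify both, then dephosphorylate, end-label and clean up IsrR. Heat the RNAs separately without magnesium, chill, and refold with magnesium as planned. Mix the probe with 0, 0.1, 0.25, 0.5, 1, 2.5 and 5 pmol fdhA in 10 µl for 30 minutes at 37°C. At one subsaturating point, include excess unlabelled IsrR or unrelated RNA from the start. Load in glycerol, run at 4°C in Tris-borate with magnesium and no EDTA, dry, and expose within the linear range.

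Free IsrR should fade as a discrete slower band grows with fdhA, and unlabelled IsrR should compete while unrelated RNA does not. That indicates direct, specific binding in vitro. Plot the shifted fraction, not counting material in the wells as complex, and fit an apparent Kd with a quadratic equation allowing for probe depletion. Assigning binding to the exact predicted bases would then take a site mutation and compensatory rescue.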